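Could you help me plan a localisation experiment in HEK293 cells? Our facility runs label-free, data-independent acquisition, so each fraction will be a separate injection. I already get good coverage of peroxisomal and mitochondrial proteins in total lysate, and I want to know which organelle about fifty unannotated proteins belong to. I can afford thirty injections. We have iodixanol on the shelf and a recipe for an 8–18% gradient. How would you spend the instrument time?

I would spend it on three replicates of finely stepped differential centrifugation. The separation happens before measurement, so it applies equally to label-free work.

Break the cells gently with a ball-bearing homogeniser in isotonic sucrose without detergent. Discard unbroken cells at 200 × g, then spin down nine pellets at rising force, the last near 120,000 × g. The supernatant is sample ten. Process everything consistently, and express each protein as a share of its total across fractions.

Your gradient sorts by density, which can leave these organelles close together. Pelleting rate follows diameter² × (particle density − medium density), so doubling diameter quadruples it. That is probably why their profiles can diverge clearly even when pellets contain both. Expect more trouble telling peroxisomes from endoplasmic reticulum (ER), ER from plasma membrane, and lysosomes from mitochondria. Endosomes can also track peroxisomes.

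The evidence for this preference covers just one human line, and iodixanol results are mixed. With mouse liver, pelleting and then a denser gradient separates the pair well, with peroxisomes at higher density. Blot trial fractions for all these compartments before booking injections.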